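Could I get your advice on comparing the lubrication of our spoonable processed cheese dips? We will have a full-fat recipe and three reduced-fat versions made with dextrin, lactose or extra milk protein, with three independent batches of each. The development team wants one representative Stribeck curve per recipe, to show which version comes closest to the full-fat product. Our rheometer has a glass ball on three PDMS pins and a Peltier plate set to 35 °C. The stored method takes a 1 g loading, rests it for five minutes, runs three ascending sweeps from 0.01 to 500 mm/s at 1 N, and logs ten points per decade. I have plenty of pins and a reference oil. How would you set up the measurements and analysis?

The stored range is suitable, but the three sweeps are unlikely to be replicates. Assuming five seconds per point, each takes about four minutes and slides the ball roughly twelve metres, mostly at the highest speeds. The second sweep therefore meets a dip that has already been heavily sheared, with fat possibly smeared onto the PDMS and material thrown away from the contacts. The recipes could respond differently, since the full-fat dip may build an oil film while the protein version leaves a deposit. Averaging the sweeps risks producing a curve that describes neither fresh nor worked product, and could change your ranking.

The slow end has the opposite problem. With a typical half-inch ball at 1 N, each contact is around 2 mm across, yet five seconds at 0.01 mm/s moves the surface only 0.05 mm. Those points probably reflect elastic deformation and the start of sliding. Cumulative travel does not exceed one contact width until about 0.1 mm/s, and even then the contact has barely been replenished.

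Temperature worries me less, because a layer a few millimetres thick warms within a few minutes and most milk fat is liquid at 35 °C. Drying should be modest over the first ten minutes, though it could affect later sweeps. Carryover and pin wear are covered by normal practice, given your supply of pins.

I would keep the stored method and run three loadings per batch in random order, with fresh pins, a cleaned ball and a daily reference oil check. Build the representative curves from first sweeps only, showing the later ones separately as evidence of breakdown. Average loadings within each batch, then plot the mean and spread of the three batches. Rank the recipes by their root-mean-square difference from full-fat in log friction between 1 and 100 mm/s, a range relevant to the mouth, and call any gap smaller than batch variation a tie.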